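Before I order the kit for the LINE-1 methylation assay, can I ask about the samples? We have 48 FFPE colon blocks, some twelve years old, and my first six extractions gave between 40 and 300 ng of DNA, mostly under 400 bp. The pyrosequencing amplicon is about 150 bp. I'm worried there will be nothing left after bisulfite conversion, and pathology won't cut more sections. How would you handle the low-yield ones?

I'd go ahead with them, as 40 ng is usually enough for LINE-1. There are thousands of amplifiable copies per genome, so plenty of 150 bp templates should survive conversion.

Check the yields by Qubit if those figures came from a NanoDrop, which overestimates FFPE DNA. Choose a conversion kit suited to fragmented, low-input samples, such as Zymo EZ DNA Methylation-Lightning. Convert about 20 ng from the poorest, keeping the rest for a second attempt, and 50 to 100 ng from the others. Elute in 10 to 12 µl and use 2 µl per hot-start PCR, with about 45 cycles.

Pilot this on a good extract diluted to 20 ng and one from an old block. Include methylated and unmethylated controls and a water blank, since LINE-1 readily picks up human contamination. Run duplicate PCRs, check the built-in conversion control, and repeat pairs differing by more than about three percentage points.

If bands are weak, try both more template and a fivefold dilution, as improvement on dilution indicates inhibition. For persistent failures, use an amplicon nearer 100 bp across the whole set.

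For the remaining 42, digest overnight with proteinase K, keep the heating step that reverses crosslinks, and elute in 25 to 30 µl. Spread block ages and study groups across conversion batches.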